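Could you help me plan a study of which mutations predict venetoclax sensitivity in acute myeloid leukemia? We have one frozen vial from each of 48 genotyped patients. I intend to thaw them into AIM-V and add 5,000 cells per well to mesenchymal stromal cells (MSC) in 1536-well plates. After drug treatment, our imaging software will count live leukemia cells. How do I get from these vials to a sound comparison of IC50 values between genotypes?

The usual approach is to plate in fresh medium and compare the fitted IC50 values, but leukemia cells added this way can detach the stroma. The resulting clumps defeat segmentation, so apparent genotype differences could be counting errors. With single vials, prevention matters most.

Seed extra MSC dishes six days before thawing. Three days before, at about 70% confluence, rinse them with PBS and switch to AIM-V. One day before, seed 900 washed MSC per well in 4 µL of fresh AIM-V.

On thawing day, centrifuge the dish medium and immediately suspend the patient cells in the undiluted supernatant at 2.5 million per mL. Gently add 2 µL without removing anything, giving one third conditioned medium. Dose after 24 hours and image 72 hours later.

Some layers will still fail, so look for holes, clumps and low MSC counts in vehicle wells. Exclude strongly detached screens before comparing log IC50 values, and report exclusions by genotype. Drug responses appear unchanged by conditioning, but evidence is limited, so compare both media using spare samples first.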